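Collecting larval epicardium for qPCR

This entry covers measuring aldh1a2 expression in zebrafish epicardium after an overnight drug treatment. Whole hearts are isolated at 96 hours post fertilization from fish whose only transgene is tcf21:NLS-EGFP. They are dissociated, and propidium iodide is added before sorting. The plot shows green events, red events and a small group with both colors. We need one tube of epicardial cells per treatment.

Keeping the two-color events here would put damaged cells and degraded RNA into the assay. Such events deserve rescue in hearts carrying myl7:mCherry-CAAX, where some ventricular epicardial cells are dimly red. Rejecting them there depletes the ventricle and probably favors the outflow tract, so they should first be located by imaging. These fish have no myocardial reporter. Their red signal is propidium iodide, and the ordinary gate is correct.

1. Run nonfluorescent cells, unstained EGFP cells and dye-stained nontransgenic cells. These establish background and compensation, so that green spillover is not mistaken for death.
2. Gate on scatter and pulse shape, because debris and clumps reduce purity.
3. Reject propidium iodide-positive events, including the green ones, because their membranes are compromised.
4. Collect the remaining EGFP-positive singlets into lysis buffer to preserve their RNA. Use the same gates for treated and control hearts so that selection is consistent.
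5. Label the tubes as whole-heart tcf21-positive cells, since both ventricle and outflow tract contribute, and proceed to qPCR.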